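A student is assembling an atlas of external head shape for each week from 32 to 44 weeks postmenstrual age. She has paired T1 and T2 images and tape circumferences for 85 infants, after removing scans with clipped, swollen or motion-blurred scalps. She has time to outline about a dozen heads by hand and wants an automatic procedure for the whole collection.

**1. Should she give Betsurf both images, at least for the older infants?**

No. Including T2 can more than double the 95th-percentile scalp error, and the disadvantage extends across these ages. She should add it only if it proves helpful on her scans.

**2. What should she try first?**

She should threshold T1, maximising w0 × w1 × (m0 − m1)². Here w0 and w1 are the fractions of voxels in the two classes, and m0 and m1 are their mean intensities. She then fills the mask in every plane and keeps a border one voxel wide. Betsurf without T2 serves as her comparator.

**3. How should she choose between them?**

She should trace three heads at each of four ages and have two retraced to establish the error floor. Using nearest-boundary distances in both directions, she plots every infant's mean, 95th percentile and maximum by age. Means hide local failures, so when they are close, smaller tails win. Tape circumferences can reveal systematic offset. These checks matter because existing evidence is slight, and tracing on T1 may favour T1 methods.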